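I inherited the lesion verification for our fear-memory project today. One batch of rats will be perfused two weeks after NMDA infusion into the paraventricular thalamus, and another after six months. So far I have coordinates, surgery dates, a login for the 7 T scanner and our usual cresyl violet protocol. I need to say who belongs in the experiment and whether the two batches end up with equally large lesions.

The survival gap worries me most. Cresyl violet shows glia along with neurons, so at low power I'd probably outline just half the real loss. In the late batch I'd find less still, presumably as gliosis subsides, and I could report a difference that the stain created. NeuN should hold much steadier, so I'll order that.

I'll use a random one-in-four series of 40 µm sections, draw around the neuron-free territory with its gliosis, and multiply the area total by 0.16 mm. If the tissue has caved in, I'll need spared volumes against shams too.

Inclusion can be settled far earlier. I want each rat's T2 scan an hour after infusion, when the bright patch is already distinct and biggest. Vehicle rats should show next to nothing, and an NMDA rat resembling them has probably failed. I mustn't let those volumes into the damage column, since they're inflated about five times, unpredictably for any one animal.

Reports from elsewhere are mixed, so my first job is a pilot pairing scans with histology, vehicles included, to see whether a cutoff works here.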